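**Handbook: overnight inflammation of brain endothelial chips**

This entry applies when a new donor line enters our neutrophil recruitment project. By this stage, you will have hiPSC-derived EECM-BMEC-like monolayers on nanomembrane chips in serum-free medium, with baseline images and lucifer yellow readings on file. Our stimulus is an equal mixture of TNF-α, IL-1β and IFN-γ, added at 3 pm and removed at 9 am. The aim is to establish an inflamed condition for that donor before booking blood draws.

1. **Prepare replicate chips at 0, 1, 10, 25, 50 and 100 pg/ml of each cytokine.** Check the units carefully. The familiar 1 to 10 ng/ml can be a hundredfold too much or more. Expect activation near 10 pg/ml, mostly disrupted barriers near 25, and cell loss from 50.

2. **Dose the top well every time.** Basal stimulation can give less transmigration, so changing sides confounds comparisons.

3. **Examine the whole living membrane by phase contrast before doing anything else.** Note whether gaps are smaller or larger than one cell. Every later readout depends on coverage, and holes first seen after fixation are easily dismissed as handling damage.

4. **Collect lucifer yellow for one hour.** Layers that look complete may leak. Calculate Ps = Ct·V/(Ci·t·A), where Ct and V are the collected concentration and volume, Ci is the input concentration, t is time and A is membrane area. Remove the membrane's contribution with 1/Pe = 1/Ps − 1/Pm, taking Pm from coated chips without cells.

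5. **Grade every chip.** In units of 10⁻³ cm/min, Pe up to 0.6 is tight, 0.6 to 1.5 is leaky, and anything higher is disrupted. Untreated chips should sit near 0.4, which checks that the cutoffs suit your culture. List chips too damaged to measure, because dropping them hides injury.

6. **Stain ICAM-1 and count nuclei.** Normalize to same-day controls. A higher signal with preserved counts supports activation without cell loss, and a rise of about half is plausible at a useful dose.

7. **Adopt about 10 pg/ml if it passes these checks.** Large gaps may erase the chemokine gradient that neutrophils follow. Reserve about 25 pg/ml for breakdown experiments, and do not expect pericytes to protect the barrier.

These guide doses derive from a single line and platform, and the cell loss threshold is only qualitative. Repeat the series whenever you change line, add serum, use a single cytokine or introduce flow.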